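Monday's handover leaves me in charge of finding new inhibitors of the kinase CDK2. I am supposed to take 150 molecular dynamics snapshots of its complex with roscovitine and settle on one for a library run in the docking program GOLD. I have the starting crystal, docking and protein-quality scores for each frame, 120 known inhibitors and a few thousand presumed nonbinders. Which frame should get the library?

My reflex is to keep frames where roscovitine sits as it does in the crystal. But I need a pocket that ranks other molecules well. In β2-adrenergic and adenosine A2A receptors refined around a ligand and screened with ICM, some crystal-like models rank binders worse than the crystal, and some differently posed ones rank them better. If that carries over to snapshots and GOLD, my reflex could cost me the best frame, so I'll test it.

I'll take the best 25 by the two scores, normalized and weighted equally, and list their ligand contacts by residue and type. I'll cluster on 1 − (shared contacts / contacts in either frame), cutting near 0.6. Each cluster's top scorer represents it.

Then I'll screen the crystal, three frames that pass my pose rule and three representatives that fail. Half the inhibitors and nonbinders will pick each group's winner. The other half will compare those winners, with bootstrap resampling to gauge noise.

If the crystal wins, it gets the library. Otherwise, a win or tie for the passing frames keeps my rule. If a rejected frame leads beyond noise, I'll drop the rule and try the representatives first.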